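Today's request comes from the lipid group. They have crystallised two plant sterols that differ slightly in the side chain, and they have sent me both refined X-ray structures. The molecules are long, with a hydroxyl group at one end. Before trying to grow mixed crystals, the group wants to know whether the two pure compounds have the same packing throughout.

Long molecules with one polar end often form double layers, so I need to see how those layers sit on each other. Fifteen molecules, Mercury's default, could all come from a single double layer. A perfect score would then leave the group's question unanswered.

I'll ask Crystal Packing Similarity for 30 instead, permit molecular differences, and start at 20% on distances and 20° on angles. If the picture shows that the cluster hasn't crossed into the next double layer, I'll go larger. The number matched goes in my notebook next to the RMSD, which measures the fit of those molecules only.

I also need XPac, run on the common ring atoms at its default tolerances. Its "3-D" verdict can rest on alternate molecules, leaving half the crystal unexplained, so I must look at which ones belong to the shared arrangement. A doubled axis, once the cells are in the same setting, would deserve attention.

I'll answer yes only if XPac includes every molecule and the big cluster matches completely. For anything less, I'll explain which parts agree.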